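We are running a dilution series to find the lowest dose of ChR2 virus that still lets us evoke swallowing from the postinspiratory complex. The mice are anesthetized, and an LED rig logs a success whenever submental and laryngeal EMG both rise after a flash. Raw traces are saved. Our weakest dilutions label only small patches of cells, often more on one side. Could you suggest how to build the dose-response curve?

Rescore the traces before fitting anything. Thin, lopsided expression can activate both muscles without producing a swallow, so your logger could endorse an inadequate dose.

Vary flashes from 40 to 200 ms. Accept events that peak submentally first, outlast brief flashes and keep a steady duration. If both channels burst but the larynx peaks first, with activity staying inside the flash and stretching with it, score an atypical mixed response. Plot those against dose separately from swallows, laryngeal activation and failures. This pattern is provisional, so compare it with each mouse's water-evoked swallows.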